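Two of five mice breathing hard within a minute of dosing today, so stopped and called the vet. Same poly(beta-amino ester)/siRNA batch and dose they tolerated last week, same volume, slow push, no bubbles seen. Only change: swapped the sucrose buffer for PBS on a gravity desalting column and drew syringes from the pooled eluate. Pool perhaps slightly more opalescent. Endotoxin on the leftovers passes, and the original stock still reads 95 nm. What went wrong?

Most likely the particles aggregated during desalting into PBS and lodged in the lung capillaries. Salt screens their charge repulsion, pH 7.4 reduces the polymer's protonation, and contact with the resin may contribute. The rapid onset and extra opalescence both fit. The 95 nm reading only clears the original stock, which never saw PBS or the column. Aggregates growing or settling between draws could explain why only two mice reacted.

Run DLS on the leftover pool and any syringe remnants now, unfiltered, beside the stock, looking for a second, micron-scale population. Look under a microscope too, since DLS can miss large, settling clumps. Because the leftovers have aged, repeat the exchange and measure at 0, 15, 30 and 60 minutes, with a parallel column in sucrose buffer.

- If only the PBS sample grows, the buffer is responsible, and returning to sucrose should fix it.
- If both grow, suspect the column, which may strip stabilizing excess polymer. Skip it, and check a blank eluate for shed resin.
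- If neither grows, check the eluate's pH, osmolality and siRNA concentration, and confirm that the PBS was 1× and the column preservative was washed out.
- If all that passes and these were the same mice as last week, consider hypersensitivity on repeat dosing, especially with a PEGylated formulation. Discuss that with the vet before any rechallenge.

For the next attempt, use freshly prepared or thawed particles in the original sucrose buffer. If you need an exchange, use isotonic sucrose, about 9 to 10%, with the same low-salt buffer, and dose promptly because the polymer hydrolyzes. Check the final injectate each time, requiring a single population with something like a size within 20% of stock and PDI below 0.2.

If you keep the column and the main population stays near 95 nm, pass the fresh pool through a sterile 0.22 µm PVDF filter. This can remove aggregates while keeping most of the particles. Measure siRNA in the filtrate after heparin displacement and calculate the dose from that, within your volume limit. Your polymer may stick or aggregate again, so first confirm recovery, siRNA retention on a gel and stable size over the dosing period.

Keep all five under observation, and request lung histology if any die or are euthanized. Once the vet agrees, restart with one mouse and watch it for 30 minutes before continuing.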